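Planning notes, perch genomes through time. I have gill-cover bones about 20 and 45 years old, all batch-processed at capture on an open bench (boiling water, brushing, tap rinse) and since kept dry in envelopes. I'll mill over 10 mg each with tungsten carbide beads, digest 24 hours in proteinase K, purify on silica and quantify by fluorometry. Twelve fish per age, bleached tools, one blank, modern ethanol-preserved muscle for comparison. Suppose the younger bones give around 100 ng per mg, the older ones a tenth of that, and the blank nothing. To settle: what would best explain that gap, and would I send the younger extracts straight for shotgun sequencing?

At 100 ng per mg, each younger sample holds over a microgram of DNA. Could that be mostly from handlers or microbes, given that the flesh was removed? It would take roughly 150,000 human cells or a few hundred million bacteria per 10 mg of bone. Touching and tap water leave far less, and scalded, brushed bone kept dry gives microbes little chance to grow. Perch cells and DNA retained in the bone's channels and surfaces are a much more plausible source. The clean blank also argues against a measurable contribution from reagents.

Both sets had the same treatment, but the older bones have had another 25 years of hydrolysis and oxidation. Very short fragments bind silica poorly, and denatured DNA registers weakly in a double-strand assay, so measured yield can fall steeply. Differences in scalding or storage between years may add to this.

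The gap is best explained by DNA degradation with age. I expect the younger extracts to be mainly perch and would send them straight for shotgun sequencing.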